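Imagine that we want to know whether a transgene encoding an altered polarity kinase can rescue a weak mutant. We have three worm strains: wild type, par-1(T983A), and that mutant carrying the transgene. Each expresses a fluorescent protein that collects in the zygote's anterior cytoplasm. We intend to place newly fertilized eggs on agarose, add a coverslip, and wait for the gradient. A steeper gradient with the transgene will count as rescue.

Your verdict rests on the mutant baseline, and this mutant can give variable results when flattened under glass. Pressure, or simply an early exit from the mother, may disturb the embryo as it polarizes. You cannot count on a wild-type control to subtract that away.

So begin by mounting each strain before migration of the pronuclei and during it, both on plain pads and with spacers thicker than the egg. Compare averages and scatter at pronuclear meeting. A change seen only on pads points to pressure. A change in young embryos on either mount points to handling or time outside the uterus.

What do you try first if the young ones differ? Let the mother hold them while they polarize. Look in transmitted light the moment the coverslip lands, and keep a zygote only if its maternal pronucleus is travelling toward the paternal one or has just arrived. Merely seeing both does not qualify it.

Finally, remember that the mutant's shallow gradient sinks further during mitosis. Score rescue at meeting, with one admission rule for all three strains.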